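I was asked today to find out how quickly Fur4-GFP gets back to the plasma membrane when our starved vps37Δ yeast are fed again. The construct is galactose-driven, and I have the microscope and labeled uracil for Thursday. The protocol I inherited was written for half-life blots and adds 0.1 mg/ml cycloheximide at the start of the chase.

A recovery curve arises as internalized permease returns to the surface, and cycloheximide makes that return undetectable even in this strain. The inherited chase would erase my signal, so I'll limit synthesis by promoter shutoff. That means 90 minutes in galactose, 20 in glucose, a baseline uptake reading, and about 60 minutes without carbon. Then I'll restore glucose alone, imaging and measuring uptake as a percentage of baseline at 3, 10, 30 and 60 minutes. Only a parallel half gets the drug, to show me what blocked recycling looks like.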